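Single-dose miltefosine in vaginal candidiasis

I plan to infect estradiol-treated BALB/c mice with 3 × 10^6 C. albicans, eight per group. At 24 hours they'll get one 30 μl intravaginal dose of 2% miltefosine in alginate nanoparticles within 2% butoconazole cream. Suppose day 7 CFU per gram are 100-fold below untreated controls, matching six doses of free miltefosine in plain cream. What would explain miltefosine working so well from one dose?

Alginate nanoparticles can adhere to mucus and release miltefosine gradually, which could prolong its contact with Candida. The cream carrying them here, however, is itself a medicine. Butoconazole is an imidazole antifungal that blocks ergosterol synthesis, and 2% is its full clinical strength. In a bioadhesive cream, that strength is used as a single-dose treatment for vaginal candidiasis.

Your 30 μl dose contains roughly 0.6 mg of butoconazole at about 20 mg/ml. Even after substantial leakage and dilution, local concentrations should be far above those that inhibit susceptible C. albicans. It could plausibly account for much or all of the 100-fold reduction.

The alginate or cream base might also affect fungal growth or adhesion, but neither would be expected to lower counts 100-fold six days after one application. The difference that matters is that the single-dose group receives a second active drug, while the six-dose group does not.

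The result therefore would not show that miltefosine works well from one dose. It would show that one dose of the combination gives about the same day 7 burden as six doses of free miltefosine. Butoconazole alone, sustained miltefosine release, or both drugs together could explain that, and these groups cannot separate them.

To test miltefosine, give one dose of the loaded nanoparticles in plain cream, and compare it with one dose of free miltefosine in plain cream and with empty nanoparticles in plain cream. Also include empty nanoparticles in butoconazole cream alongside your combination. If that group matches the combination, miltefosine has added no detectable benefit. If the loaded nanoparticles in plain cream beat the single free dose and match the six-dose course, you can credit the nanoparticle formulation with making one dose of miltefosine sufficient.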